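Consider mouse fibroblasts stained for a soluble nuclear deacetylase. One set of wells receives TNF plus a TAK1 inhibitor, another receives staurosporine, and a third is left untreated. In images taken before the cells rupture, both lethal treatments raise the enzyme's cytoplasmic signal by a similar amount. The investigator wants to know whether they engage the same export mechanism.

Let F = C/(C+N), where C and N are integrated, background-subtracted cytoplasmic and nuclear intensities. A treatment raises F by roughly S + G, representing selective and general release. Both terms can differ between stimuli, so equal rises need not share a mechanism, and replication only refines their sum.

A similarly sized nuclear paralog lacking that regulation responds mainly to G. Therefore, image one alongside the deacetylase under each treatment at matched times. If only the deacetylase shifts beyond untreated variation, release is selective relative to that paralog. If both shift, S could be zero.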